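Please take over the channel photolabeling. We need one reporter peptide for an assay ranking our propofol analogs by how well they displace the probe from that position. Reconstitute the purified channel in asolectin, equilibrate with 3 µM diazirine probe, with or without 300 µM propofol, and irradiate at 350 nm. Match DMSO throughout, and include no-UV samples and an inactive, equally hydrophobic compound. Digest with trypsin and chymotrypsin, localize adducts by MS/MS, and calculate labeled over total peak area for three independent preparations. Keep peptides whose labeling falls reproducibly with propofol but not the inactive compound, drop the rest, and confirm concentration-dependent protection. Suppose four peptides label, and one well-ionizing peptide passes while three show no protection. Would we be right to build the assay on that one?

Suppose we build the assay and its rankings turn out to be meaningless. One route would be that propofol lowered labeling without displacing anything, perhaps by absorbing light, scavenging the reactive intermediate or changing how much probe sits in the lipid. Propofol absorbs very little at 350 nm, however, and general losses of probe should affect the other three peptides too. Their steady labeling, the matched DMSO and the inactive hydrophobic compound together make those explanations unlikely.

Should those three unprotected peptides worry us in themselves? A hydrophobic diazirine readily labels lipid-facing surfaces where binding is not saturable, so a mixture of protected and unprotected positions is expected. Dropping them would be a problem if we were claiming that all labeling was specific, or that we had mapped every propofol site. We only need one position that reports displacement, and confirming concentration dependence guards against having picked a lucky peptide.

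Next we can look at the measurement. An adduct changes ionization and sometimes cleavage, so labeled over total area is not absolute occupancy. Those biases should stay similar for the same peptide across competitor concentrations, however, and largely cancel in relative protection. The no-UV samples and MS/MS localization support the peak's identity, and good ionization helps us measure it as labeling falls.

The possibility our controls see least well is that propofol binds elsewhere and shifts the channel into a conformation that holds the probe less tightly. We cannot exclude that, and it would matter if we claimed direct contact or converted the results into affinities for that pocket. Our stated aim is to rank how well analogs remove probe from this position, and local competition is the simplest explanation for selective protection against a related probe.

I'm fairly confident we would be right to build the assay on that peptide, so go ahead as planned. With concentration-dependent protection confirmed, the risk of a misleading displacement ranking looks low, and the three unprotected peptides do not increase it.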